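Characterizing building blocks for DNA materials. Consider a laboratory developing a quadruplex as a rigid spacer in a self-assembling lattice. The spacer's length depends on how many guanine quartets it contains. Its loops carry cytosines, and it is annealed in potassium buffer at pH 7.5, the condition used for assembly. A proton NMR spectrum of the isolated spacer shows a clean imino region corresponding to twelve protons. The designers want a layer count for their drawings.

Dividing by four assumes that every quartet is visible. That assumption can fail when two loop cytosines pair on the end of the stack. Near neutral pH, the pair may alternate between charged and uncharged forms at a rate that flattens all four underlying imino resonances. A four-layer spacer then appears to have three. Lowering the temperature is an unreliable remedy, as the motion can continue in the cold.

Instead, fold the spacer once and vary only its pH. Acquire spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Select the spectrum with the most complete imino intensity, likely one below pH 6, and calculate N = A/(4a). Here A is the summed Hoogsteen imino area of one conformer, and a is its mean area for a resolved proton. Verify each layer by its cycle of H1–H8 NOEs.

The generality of this behavior has not been established, and some quadruplexes refold in acid. N describes the spacer under assembly conditions only when its aromatic fingerprint and conformer ratios are preserved across the series.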